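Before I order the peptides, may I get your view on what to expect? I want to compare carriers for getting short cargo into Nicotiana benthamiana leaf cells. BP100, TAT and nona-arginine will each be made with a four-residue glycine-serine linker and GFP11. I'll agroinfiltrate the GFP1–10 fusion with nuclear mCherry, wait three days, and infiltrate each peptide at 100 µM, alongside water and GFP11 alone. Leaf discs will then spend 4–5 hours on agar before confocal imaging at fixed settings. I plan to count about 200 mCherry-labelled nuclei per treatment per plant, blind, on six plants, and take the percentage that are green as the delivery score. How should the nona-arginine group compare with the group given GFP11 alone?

If I imagine this comparison misleading me while water and GFP11 alone both look properly dark, the unseen step is reporter assembly. Neither control shows that GFP11 still complements GFP1–10 with a carrier attached, so a hindered conjugate would look like a poor carrier. How likely is that? GFP11 tolerates fusion to many much larger partners, and the flexible linker separates it from just nine arginines. Assembly is essentially irreversible, and four to five hours allows substantial chromophore maturation. To erase the advantage, interference would have to keep nearly all recipient nuclei below detection. A modest slowing might shift a close ranking among carriers, but near-complete inhibition is unlikely. Mixing each peptide with recombinant GFP1–10 would resolve an unexpectedly dark result.

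I can also imagine a false positive in which the cationic peptide damages membranes and enters dying cells, something the negative controls would not experience. But badly damaged cells tend to lose their normal nuclear fluorescence pattern, and the score requires a labelled nucleus with assembled, matured GFP. At 100 µM for a few hours, I would expect any injury from nona-arginine to contribute little, provided that imaging avoids the cut edges and syringe marks. Peptide merely stuck to the wall stays dark, because the large fragment is inside the cell.

That leaves the difference in entry. GFP11 alone is small enough to pass through the wall but has little means of crossing the plasma membrane. Nona-arginine promotes membrane binding and uptake, and only a small fraction of this dose needs to reach the cytosol.

I expect the nona-arginine group to show a clearly higher percentage of green nuclei than GFP11 alone, which should sit at or slightly above the water background. The exact percentage will vary among plants, but I would order the peptides as designed.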